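A label brings its own bulk and charge, and can change how its carrier deals with other molecules. I met this twice in today's reading.

Fission yeast lacking the anchoring protein Pxl1 often divide off centre. A fluorescent tag on a wall-building enzyme partly corrects this, possibly by stabilising the enzyme. Normal cells have nothing to correct, so tagging both strains doesn't cancel the bias.

In mRNA lipid nanoparticles, the premixed fluorescent lipid Rhod-DOPE is expected to mark the surface, yet its signal follows volume. Its negative charge probably draws it inside during assembly. In both cases, the visible version is a poor deputy for the ordinary one.

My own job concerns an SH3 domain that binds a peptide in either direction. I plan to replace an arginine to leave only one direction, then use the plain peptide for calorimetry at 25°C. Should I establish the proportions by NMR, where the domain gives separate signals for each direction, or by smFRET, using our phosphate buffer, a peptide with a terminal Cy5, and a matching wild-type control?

Cy5, like the lipid probe, may have preferences of its own, and reversing the peptide puts it against a different patch of protein. As with the yeast, a shared label needn't affect control and mutant equally. Wild type could keep both peaks while dye and substitution together erase one, leaving me to interpret a mixture's binding heat as that of a single complex.

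In dockerin–cohesin complexes, a terminal dye can make a weak mutation look complete even though the "blocked" orientation dominates without dye. For my peptide that is only a suspicion, so I'll use NMR to test it. I'll measure the mutant with and without Cy5, compare the odds, f/(1−f), for the targeted fraction f, and take the dye-free fraction into the calorimetry.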